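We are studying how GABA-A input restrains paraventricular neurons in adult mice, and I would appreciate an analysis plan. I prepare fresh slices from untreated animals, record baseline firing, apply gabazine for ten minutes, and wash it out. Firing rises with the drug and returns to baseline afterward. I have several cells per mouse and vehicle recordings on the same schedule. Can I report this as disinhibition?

Your blockade lasts ten minutes and reverses in the same cells. Neuron loss becomes a concern when inhibition is removed for weeks, as with adult γ2 deletion, where a late phenotype may reflect a lesion. That cannot explain an immediate, reversible rise in firing, so the usual reading holds. Calculate each cell's change from baseline over equal windows, compare gabazine with vehicle in a mixed model with cells nested within mice, and give the difference with its confidence interval. Show the washout and report the effect as acute disinhibition.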